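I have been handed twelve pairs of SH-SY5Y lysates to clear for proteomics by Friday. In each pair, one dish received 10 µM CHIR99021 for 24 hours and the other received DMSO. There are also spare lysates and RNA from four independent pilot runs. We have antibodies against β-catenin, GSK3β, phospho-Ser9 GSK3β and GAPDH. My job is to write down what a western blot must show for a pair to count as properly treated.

What should stay constant here? My instinct says total GSK3β, since the drug competes with ATP. But CHIR99021 can lower the amount of the kinase as well as its activity, and it does so in these cells at this dose and duration. If I demand matching bands, I could discard the very batches that responded. The protocol must say that a fall is acceptable.

First, I will judge loading by GAPDH or a total-protein stain.

Second, I will quantify β-catenin, total GSK3β and phospho-Ser9 separately. Each fold change is (band/loading control) in the treated lane divided by (band/loading control) in its DMSO partner.

Third, I need numerical limits. There is no universal β-catenin cutoff, so I will confirm the pilots by AXIN2 induction, blot them, and choose a threshold beyond the scatter among vehicle replicates. The same blots will give me a loading tolerance. A pair passes when β-catenin clears the threshold and loading is comparable.

Fourth, I will record phospho-Ser9 but keep it out of the decision, because the drug acts without that modification. Someone will want the phospho/total ratio, and I will only show it beside both components. If the total halved and the phospho band stayed put, the ratio would double with no extra phosphorylated protein.

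Should I require GSK3β to drop, then? Not yet. Neither the usual size of the drop nor its mechanism is established, and it does not appear under all conditions. If our pilots show it consistently, I will count it as supporting evidence.

Finally, I will check that the rule passes the confirmed pilots and fails DMSO compared with DMSO. When I read the twelve pairs, fainter GSK3β with stronger β-catenin and steady GAPDH will fit a response. If everything fades together, I will look into loading, transfer or degradation.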